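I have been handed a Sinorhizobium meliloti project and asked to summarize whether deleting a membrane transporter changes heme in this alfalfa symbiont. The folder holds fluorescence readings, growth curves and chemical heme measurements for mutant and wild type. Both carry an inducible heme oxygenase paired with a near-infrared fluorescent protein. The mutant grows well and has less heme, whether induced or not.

Which of these cultures lacks the oxygenase gene? None does. I cannot count the uninduced ones, since a leaky promoter could supply enough enzyme to upset heme differently in each strain. The chemistry shares that weakness, so the deletion itself might even raise heme. I don't know whether that happens in this species. I'll grow replicate empty-vector pairs beside the induced and uninduced pairs, assay heme per biomass, and compare mutant-to-wild-type ratios. Only the empty-vector ratio speaks for the transporter. Meanwhile, my summary will restrict the deficit to cells carrying the sensor.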